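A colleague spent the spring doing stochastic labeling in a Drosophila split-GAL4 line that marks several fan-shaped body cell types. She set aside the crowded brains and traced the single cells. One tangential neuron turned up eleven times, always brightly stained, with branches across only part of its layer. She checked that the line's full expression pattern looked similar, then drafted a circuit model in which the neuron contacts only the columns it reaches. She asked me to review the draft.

The model is premature. A driver can apparently truncate the arbors it labels, and all eleven cells share that driver, as does the full pattern. Bright staining cannot show normal growth. Evidence for this effect is thin, so she should check directly. She should retrieve the crowded brains and compare known cell types with their counterparts in other lines. Shortening only in hers implicates the line. She should also find her neuron with an independent driver or electron microscopy. Until its shape is confirmed, she should model both partial and full coverage.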